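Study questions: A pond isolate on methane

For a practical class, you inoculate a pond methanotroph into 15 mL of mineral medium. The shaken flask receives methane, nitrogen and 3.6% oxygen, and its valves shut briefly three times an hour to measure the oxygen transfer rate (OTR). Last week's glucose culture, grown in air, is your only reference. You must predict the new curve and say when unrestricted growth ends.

Allow several hours of gradual flattening in your prediction.

1. Why might last week's sharp corner disappear?

Headspace oxygen is now scarce, so it drops appreciably during closures and as respiration builds. The shrinking driving force probably contributes to the rounding.

2. Where does unrestricted growth end?

It ends where ln(OTR) against time stops being straight. Waiting for the plateau would put your answer hours late.

3. How can you check the explanation?

Look for dips and downward drift in the oxygen readings. These support it without proving it, since evidence is thin and oxygen affinity may contribute.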